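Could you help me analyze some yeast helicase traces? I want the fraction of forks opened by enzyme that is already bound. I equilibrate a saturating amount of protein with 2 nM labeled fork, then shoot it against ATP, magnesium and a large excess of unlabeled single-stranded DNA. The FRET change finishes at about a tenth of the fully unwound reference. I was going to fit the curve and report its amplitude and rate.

A hurried write-up might call one tenth the most this helicase can unwind, when it is the yield from a single binding event. Your unlabeled DNA captures enzyme that is free or falls off, so a small amplitude is unsurprising.

When enzyme can rebind and the plateau is low, it is worth comparing against a reaction preincubated with ATP and started with DNA. Your question requires preloaded complexes, which that arrangement would remove. Keep your design and follow this plan.

1. Verify the trap by mixing it with the fork before adding enzyme and ATP. Unwinding should be negligible.

2. Record a baseline without ATP, and convert the signal to fraction unwound using your reference.

3. Fit F(t) = A[1 − exp(−k·t)]. Add a second phase only if the residuals require it, and use a stepping model if there is a clear lag.

4. Repeat with independently prepared reactions to estimate uncertainty.

Report the amplitude as the single-turnover yield and the rate as an apparent constant, together with the fork dimensions, trap concentration and loading conditions.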